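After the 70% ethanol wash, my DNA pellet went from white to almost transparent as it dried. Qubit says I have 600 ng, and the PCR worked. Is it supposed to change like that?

Yes, that is normal. A wet pellet often looks white because precipitated DNA and residual salt scatter light, and it turns clear and glassy as the ethanol evaporates. With 600 ng on the Qubit and a working PCR, you have recovered usable DNA and there is nothing to fix.

That change is also a useful cue for next time. Once the pellet is turning translucent and no droplets remain, usually after 5 to 10 minutes at room temperature, add your buffer. Much longer drying can make DNA slow to dissolve, especially genomic DNA. A brief second spin after removing the wash lets you take off the last drops with a fine tip. Spin with the tube hinge facing outwards, so you know where the pellet is even when you can't see it.

Keep this sample in 10 mM Tris or low-EDTA TE, at 4 °C for the next few weeks or at −20 °C for longer, and carry on.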